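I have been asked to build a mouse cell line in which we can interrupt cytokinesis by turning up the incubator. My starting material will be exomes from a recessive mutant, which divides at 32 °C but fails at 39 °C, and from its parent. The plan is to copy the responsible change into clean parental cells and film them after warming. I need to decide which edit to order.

The edit depends entirely on naming the right gene. My instinct is to copy the most destabilizing substitution, but that presumes there is a protein for heat to inactivate. FM3A cells that lack DIAPH3 altogether divide well at 32 °C and badly at 39 °C. If our mutant is similar, I could spend months installing passenger mutations.

So my list must contain truncations together with missense changes, all homozygous and missing from the parent. I won't strike off genes for looking optional at 37 °C, where the sharp DIAPH3 defect doesn't show either. I'll narrow by cell division as a whole, since the stage of failure can vary between mutants of one gene. That is a practical shortcut whose merit against other filters is untested.

Next I'll give the mutant each wild-type cDNA or empty vector and score division at both temperatures. Anything expressed that fails to help loses priority. Rescue of a missense candidate would give me a substitution to copy and test.

Rescue of a truncation calls for a blot of mutant and parent at 32 °C, with an epitope ahead of the break. A fragment might itself be sensitive to heat, and no signal would suggest a null. Then I'll delete the gene in the parent, keeping the clones cool until testing. If warming disrupts division and cDNA restores it, loss suffices and I have my line. If not, I'll look at the exact truncation or further mutations.

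With a null, I couldn't describe the films as showing that protein being switched off, since it would be absent throughout. I also shouldn't assume that another cell type would behave alike. I'll stay in this parent, order the cDNAs now, and choose the edit after rescue.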